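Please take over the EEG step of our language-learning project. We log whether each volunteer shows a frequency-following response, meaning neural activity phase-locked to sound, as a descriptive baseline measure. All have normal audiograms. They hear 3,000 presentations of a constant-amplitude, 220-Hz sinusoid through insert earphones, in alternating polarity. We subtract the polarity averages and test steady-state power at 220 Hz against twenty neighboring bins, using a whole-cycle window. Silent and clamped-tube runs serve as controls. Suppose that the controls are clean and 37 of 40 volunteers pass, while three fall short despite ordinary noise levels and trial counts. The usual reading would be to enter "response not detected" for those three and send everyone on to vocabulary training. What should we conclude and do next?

The first thing to establish is whether the analysis could have erased a real response. Subtracting opposite polarities cancels activity that follows the envelope and keeps activity that follows the waveform. That would be a problem for an envelope measure, but a constant-amplitude sinusoid has no envelope modulation in its steady state. Its 220-Hz response inverts with the stimulus, so subtraction is the right operation.

Subtraction also preserves electrical leakage from the earphones. Clamping the tube leaves that leakage in place while blocking the sound, and those runs are clean. Mains interference is unlikely because 220 Hz is not a harmonic of 50 or 60 Hz and the silent runs show nothing. The whole-cycle window keeps the response from spilling into the comparison bins.

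The cochlear microphonic is harder to dismiss, since this hair-cell potential also inverts with polarity and disappears on clamping. From general knowledge of auditory recording, rather than from these controls, a scalp response to such a low tone at ordinary levels is usually mainly neural. Some cochlear contribution remains possible and would matter for a claim about generators. It does not explain away the three shortfalls or justify extra recording for a descriptive entry that determines nobody's treatment.

For those three, hearing loss, excess noise and too few trials are all made unlikely by the stated facts. Response size at the scalp varies among healthy listeners, partly because several neural sources add with different delays and can partly cancel at a single frequency. A few results below threshold among forty are therefore unsurprising. They would not establish an absence of phase locking, but the proposed wording makes no such claim.

The usual reading holds with good confidence. The log should show a response detected for 37 volunteers and "response not detected" for the other three, and all forty should go on to vocabulary training.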